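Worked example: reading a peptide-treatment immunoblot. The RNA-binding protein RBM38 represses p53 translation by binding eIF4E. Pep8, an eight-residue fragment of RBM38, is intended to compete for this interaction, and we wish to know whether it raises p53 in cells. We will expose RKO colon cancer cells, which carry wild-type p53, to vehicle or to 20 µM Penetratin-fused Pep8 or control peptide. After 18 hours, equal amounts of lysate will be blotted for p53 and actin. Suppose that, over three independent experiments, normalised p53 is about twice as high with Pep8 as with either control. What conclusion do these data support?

The carrier deserves a look first, because cationic peptides can stress membranes, and stress can raise p53. However, the tagged control delivers the same 20 µM of Penetratin and leaves p53 at the vehicle level, so the tag alone does not explain the increase. Penetratin could conceivably cooperate specifically with Pep8, which this control would miss. That would require a sequence-dependent interaction producing much of the twofold rise, and nothing here points to one. Its likeliest contribution is simply getting Pep8 into cells, and even cooperation would leave the result true of the conjugate.

I also considered whether the dose and timing suit the proposed effect. Roughly, 2 mL of medium holds 40 nmol of peptide, or about twenty billion molecules per cell for a million cells, against perhaps a million or a few million eIF4E molecules. Uptake is unlikely to exhaust that supply, although endosomal trapping and proteolysis will reduce the active fraction. Unstressed p53 has a half-life of roughly 20 to 30 minutes, so its level should follow a change in synthesis within a couple of hours, comfortably inside your 18 hours. Doubling synthesis would about double the protein, with MDM2 feedback tending to soften the rise. Peptide decay could make you miss an earlier peak, but would not create a false increase.

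The data support the conclusion that Penetratin-fused Pep8 raises p53 protein about twofold in RKO cells at 20 µM after 18 hours, and that the effect depends on the Pep8 sequence. This is consistent with relief of RBM38-mediated translational repression, although abundance alone cannot distinguish faster synthesis from slower degradation. To establish that mechanism, you would measure nascent p53 synthesis, look for reduced RBM38–eIF4E binding, and test whether the response disappears in cells lacking RBM38.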